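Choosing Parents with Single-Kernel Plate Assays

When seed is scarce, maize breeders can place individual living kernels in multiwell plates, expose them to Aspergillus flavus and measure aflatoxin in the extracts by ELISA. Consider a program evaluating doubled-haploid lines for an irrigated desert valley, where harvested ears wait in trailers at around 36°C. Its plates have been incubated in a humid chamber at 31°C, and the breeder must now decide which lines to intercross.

A ranking taken straight from these plates could promote lines that offer no protection in the trailers. Whatever the vessel or detector, the assay measures the resistance of living tissue, which can fail in the mid-thirties while the fungus continues making toxin. Even a large advantage at 31°C can disappear entirely. How commonly this happens is unknown, so each finalist must be checked.

Prepare matched plates and incubate them simultaneously at 31°C and at the locally relevant 36°C. Keep the isolate, kernel moisture and duration equal, and use at least three replicate plates per temperature in each of two runs. Include killed kernels to reveal any suppression of the fungus, along with resistant and susceptible checks. The checks should differ at 31°C, but their convergence at 36°C may be real.

Score spores separately from toxin, and model log toxin using line, temperature and their interaction. Judge each line by its higher mean, selecting those for which that value is lowest. If every line fails when hot, the program needs new germplasm.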